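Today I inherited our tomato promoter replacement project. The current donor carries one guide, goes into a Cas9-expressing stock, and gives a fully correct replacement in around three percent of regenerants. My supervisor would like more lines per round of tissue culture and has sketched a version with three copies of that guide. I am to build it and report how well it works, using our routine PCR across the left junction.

A quick junction count could pass this construct even if it made severalfold fewer usable plants. When one guide is already efficient, extra cassettes, identical or different, may add no cutting and reduce precise replacements while junction positives stay plentiful. I will keep one cassette as our default and reserve extras for poorly targeted loci. The evidence comes from limited Arabidopsis work and labs disagree, so I will check any triple version beside the original, counting only correct full-length alleles amplified with primers outside both arms.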